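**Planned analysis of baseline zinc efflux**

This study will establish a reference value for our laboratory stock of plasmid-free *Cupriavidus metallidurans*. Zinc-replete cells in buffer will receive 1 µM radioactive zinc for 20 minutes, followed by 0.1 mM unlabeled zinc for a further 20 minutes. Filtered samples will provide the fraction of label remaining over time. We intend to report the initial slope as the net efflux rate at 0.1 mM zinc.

The relevant detail is the 0.1 mM chase, a hundredfold excess over the tracer. Trouble arises when this strain, zinc-replete and in buffer, is chased with 1 mM instead, which lowers initial net tracer efflux by around 40% and can make it seem a weaker exporter. Our design already uses the better of those two doses, and the outcome is already defined as a net rate at that concentration. No amendment is needed. We will normalize counts to the start of the chase, fit the initial decline, and report it as planned.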